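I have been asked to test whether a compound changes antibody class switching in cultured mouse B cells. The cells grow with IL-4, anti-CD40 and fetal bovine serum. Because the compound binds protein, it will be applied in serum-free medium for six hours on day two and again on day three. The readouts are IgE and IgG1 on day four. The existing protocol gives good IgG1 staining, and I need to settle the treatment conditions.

The IgE-positive cells I count on day four will reflect everything they encountered earlier, including glucocorticoids in the serum. These steroids promote IgE switching, apparently by strengthening CD40 signaling through NF-κB. Two six-hour interruptions lower IgE even with both stimuli present. IgG1 hardly moves, so good IgG1 staining cannot reassure me, and my vehicle control would itself be depressed.

My main job is therefore to put the steroid back during both treatments. Corticosterone at 100 ng/mL, about 290 nM, does this without protein. B-27 would also restore IgE, but its albumin might bind the compound.

1. I will stimulate for 48 hours with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, then halve both, keeping 2-mercaptoethanol present.
2. I will divide each mouse's cells among continuous serum, plain serum-free pulses, and pulses with several corticosterone doses around 100 ng/mL. Solvent and washes will match, and cells will be washed and returned to serum after each pulse.
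3. At 96 hours, I will strip receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix, and stain intracellularly for both isotypes.
4. From the IgE percentages, I will calculate recovery as (supplemented − unsupplemented) / (continuous serum − unsupplemented). I want a value near one, since too much steroid can overshoot.
5. I will check the explanation with nontoxic mifepristone pulses in complete medium, which should lower IgE and spare IgG1. Dexamethasone should selectively raise epsilon germline transcripts.
6. I will give compound and vehicle wells the same chosen steroid dose. Additional steroid-free pairs will help show whether the compound blocks the steroid's contribution.

The starting dose is not optimized, and the evidence applies to mouse cultures with 15% serum. My own titration must establish how much IgE we lose and what restores it.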